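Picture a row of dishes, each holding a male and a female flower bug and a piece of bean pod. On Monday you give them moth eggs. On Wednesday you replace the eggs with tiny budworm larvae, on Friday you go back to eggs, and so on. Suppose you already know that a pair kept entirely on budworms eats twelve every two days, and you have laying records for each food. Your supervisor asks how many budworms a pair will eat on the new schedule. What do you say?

Most of us would say ten or eleven, since by Thursday they ought to be hungry. A better answer is about four. Think about who ate those twelve: animals that had been short of good food for days on end. Your bugs have just feasted. They appear to carry enough reserves to reach Friday, so they largely ignore the budworms, although the dish holds no other prey.

Here is how to work it out. First, look at the laying records. If eggs support several times the fecundity that budworms do, expect a strong effect.

Second, call the budworm-only consumption B and multiply by a factor r. Start at 0.3 for two-day alternation, so twelve becomes 3.6. If both foods were served together, you would start at 0.1. You still offer a surplus, and you rear enough for everything you offer.

Third, multiply r by f, the fraction of time budworms are present. Half of 0.3 is 0.15. Please remember this one: half the time on the menu means about fifteen percent of the intake. Any substance in those larvae probably follows suit, provided they are eaten equally completely.

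Fourth, set up controls with eggs only, budworms only, no prey, and eggs alternating with no prey. If empty gaps serve the females as well as budworm gaps, the budworms are hardly nourishing them. Start half your alternating dishes on each food.

Fifth, run a pilot through several cycles. Offer equal numbers across treatments, count survivors at every change, record dead bugs, and keep dishes without predators to correct for escapes and natural deaths.

You need that pilot because these factors come from one predator and one pairing of foods. With longer gaps, foods of similar quality, a favourite prey or a predator with small reserves, expect feeding to fall less.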